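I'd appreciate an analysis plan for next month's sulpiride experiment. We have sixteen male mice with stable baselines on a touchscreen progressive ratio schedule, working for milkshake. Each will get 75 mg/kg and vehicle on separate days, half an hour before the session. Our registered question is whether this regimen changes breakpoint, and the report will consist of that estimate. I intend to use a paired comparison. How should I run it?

Compare each mouse's breakpoint on sulpiride with its own breakpoint on vehicle, just as you intend.

More is needed when someone wants to turn unchanged task scores into a claim that a drug is inactive or that movement is normal. Sulpiride can lower activity without detectably altering breakpoint or latencies, so those claims require a separate activity analysis. Your registered question concerns breakpoint itself, and the paired comparison answers it whatever activity does.

1. Before dosing, define breakpoint as the last completed response requirement. Write down the session stopping rule, the exclusion criteria and the smallest change you would consider meaningful.
2. Randomly assign eight mice to receive drug first and eight to receive vehicle first. Have a colleague code the solutions.
3. Keep the route, injection volume and 30-minute delay identical between conditions. Hold feeding, reward, schedule and time of day constant too.
4. Leave washout days between tests, and confirm that baseline performance has returned before the second injection.
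5. Subtract each mouse's vehicle breakpoint from its drug breakpoint. For a percentage change, divide that difference by the vehicle value and multiply by 100.
6. Plot the sixteen differences. If they are reasonably symmetric without extreme values, calculate the 95% confidence interval as the mean ± 2.13 × SD / 4, where SD is the standard deviation of the differences. Specify a bootstrap over mice in advance as the fallback.
7. Read the interval. If it excludes zero, the regimen changed breakpoint. If it includes zero, say that no change was detected, and state whether it also rules out the meaningful change you defined.

Go ahead with the paired design, and report the breakpoint difference and its interval for 75 mg/kg at 30 minutes.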